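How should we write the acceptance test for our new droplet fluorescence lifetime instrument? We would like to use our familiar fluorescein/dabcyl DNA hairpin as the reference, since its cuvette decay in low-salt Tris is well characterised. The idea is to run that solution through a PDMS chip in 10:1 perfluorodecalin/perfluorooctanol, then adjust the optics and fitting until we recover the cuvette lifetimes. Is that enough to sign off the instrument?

**Best answer:** Run the reference at 150 mM NaCl before adjusting anything. Use 1 µM hairpin in 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2, with that buffer in all aqueous inlets. Low salt distorts this hairpin's decay in your carrier, although it has no such effect in a cuvette. A perfectly good instrument could therefore fail your test, and you might tune it to cancel a real change in the sample's fluorescence. With 150 mM NaCl, droplet and cuvette decays match, so base your sign-off on that buffer.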